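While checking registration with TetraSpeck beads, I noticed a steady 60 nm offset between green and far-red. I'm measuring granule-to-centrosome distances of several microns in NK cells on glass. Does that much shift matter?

No, 60 nm is an ordinary chromatic offset and won't affect your conclusions. At worst it changes a 3 µm distance by 2%, and because granules lie in different directions from the centrosome, the errors largely cancel across cells. Deciding where the center of the centrosome lies probably adds at least as much uncertainty.

Note the offset in your methods, keep the same optics across conditions and carry on. If you're measuring in 3D, glance at the axial offset in a bead stack too, since it's often larger. You'd only need to correct the lateral shift for colocalization or distances of a few hundred nanometers, and then you could simply subtract the measured x and y offsets from the far-red coordinates.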